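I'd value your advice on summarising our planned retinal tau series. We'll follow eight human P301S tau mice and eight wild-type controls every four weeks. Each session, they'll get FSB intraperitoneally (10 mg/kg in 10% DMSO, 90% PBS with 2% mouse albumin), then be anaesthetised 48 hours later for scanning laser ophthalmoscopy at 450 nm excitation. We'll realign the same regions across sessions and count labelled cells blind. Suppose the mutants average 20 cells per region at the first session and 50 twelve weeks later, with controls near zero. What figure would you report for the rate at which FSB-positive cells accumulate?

Consider what the dye experiences after you inject it. It is absorbed from the peritoneum, circulates partly bound to albumin, enters the retina and binds fibrils, while the unbound pool has two days to clear. To distort your counts, the remainder would have to make vessels bright enough to hide a sizeable share of cells. That is unlikely after 48 hours, especially as vessels are recognisable, occupy the same positions each session and follow the same washout every time.

From the neuron's side, there is a pulse of dye every four weeks, and anaesthesia comes only after labelling, far too briefly to make or remove an inclusion. Some bound dye may persist, so repeated doses could bring faint inclusions above threshold. But relabelling a positive cell does not count it twice, and carry-over would have to reveal more inclusions than the first dose did to explain your rise. Continuing aggregation is much likelier, and your near-zero controls argue against nonspecific build-up.

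I would report a net accumulation of about 2.5 FSB-positive cells per region per week, or 10 per four-week interval, from (50 − 20)/12. Give it as the average over those twelve weeks, with the region's area and the starting age.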